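A hasty reader of an averaged Raman spectrum may call susceptible bacteria resistant. Near an antibiotic's inhibitory dose, some cells shift one way, some the opposite way and others not at all, so the mean barely moves. Whenever members behave differently, their average may describe none of them.

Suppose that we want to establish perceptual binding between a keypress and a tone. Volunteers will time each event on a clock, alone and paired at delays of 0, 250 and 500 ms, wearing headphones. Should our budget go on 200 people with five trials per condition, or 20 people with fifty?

Five trials yield little beyond an average, which can disguise a few large responses as a slight, uniform one. Trials correspond to cells, and the strong responders are those on which the wrong event gets reported. Unlike the bacterial shifts, these all point toward the other event, so they survive averaging. Each mean moves by about the error rate times the delay: 4% gives 20 ms at 500 ms, which would pass for binding.

Choose the longer sessions, because baseline-corrected means cannot separate these accounts however many people contribute. Fix each person's action and tone distributions from their baselines. Fit their individual reports with a false-report mixture, and compare it with null and causal-inference models, treating AIC differences below about 2.5 as ties. Before recruiting, simulate the design to check that fifty trials can recover the generating model.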